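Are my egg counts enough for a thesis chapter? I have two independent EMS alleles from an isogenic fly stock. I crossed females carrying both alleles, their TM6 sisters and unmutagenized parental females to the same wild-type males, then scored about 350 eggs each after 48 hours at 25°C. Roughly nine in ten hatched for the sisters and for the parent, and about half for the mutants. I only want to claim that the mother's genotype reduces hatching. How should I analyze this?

Yes, an ordinary comparison of hatch rates will do.

Counts like these become ambiguous when the inbred parent is itself subfertile. The apparent deficit then depends on which control you choose, and you need to stage timed embryos and compare them with and without the background arrests. Your parental females hatch as well as the balancer sisters, and both hatch well, so that problem is absent.

Calculate each rate as one minus the fraction unhatched. Report the mutant's difference from each control with a confidence interval. A binomial regression of hatching on maternal genotype is suitable, allowing for variation among replicate cages, since eggs from the same mothers are not fully independent. Show the individual cage values, and use Holm's correction if you test all three pairs.

Your design already covers the other usual objections. The fathers came from one wild-type stock, and combining independent alleles complements unrelated recessive mutations induced by EMS. You can report a partial maternal effect on hatching. DAPI staging would help if you later ask when the eggs fail, but your present claim does not need it.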